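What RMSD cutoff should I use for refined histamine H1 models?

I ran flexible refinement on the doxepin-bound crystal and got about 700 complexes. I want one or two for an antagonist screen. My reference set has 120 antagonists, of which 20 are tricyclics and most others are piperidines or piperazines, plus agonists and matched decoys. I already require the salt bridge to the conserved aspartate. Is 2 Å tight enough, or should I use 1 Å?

Most of your actives are unlike doxepin. Refinement tailors a pocket to its ligand's family, so even a perfect pose may favor your 20 tricyclics and lose to the crystal overall. Meanwhile, a model with doxepin flipped or the salt bridge broken might fit the other hundred. Drop both the cutoff and the contact requirement.

Instead, weight normalized docking and protein-quality scores equally to get about 25 candidates. Compute per-residue interaction fingerprints and cluster them hierarchically, trying a Jaccard distance of 0.6 first. That distance is 1 − (contacts in common / contacts in either). The essential part is to carry forward the top member of each cluster, without discarding singletons as outliers.

Run your reference set through these and the crystal, using the best of three dockings. Compare early antagonist recovery over decoys and over agonists, and inspect each family at 1%, 5% and 10%. Stay with the crystal if nothing beats it.

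The support here is retrospective and fairly thin, so retest on antagonists you did not use for choosing. Winning also does not prove that a model's pose is real.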